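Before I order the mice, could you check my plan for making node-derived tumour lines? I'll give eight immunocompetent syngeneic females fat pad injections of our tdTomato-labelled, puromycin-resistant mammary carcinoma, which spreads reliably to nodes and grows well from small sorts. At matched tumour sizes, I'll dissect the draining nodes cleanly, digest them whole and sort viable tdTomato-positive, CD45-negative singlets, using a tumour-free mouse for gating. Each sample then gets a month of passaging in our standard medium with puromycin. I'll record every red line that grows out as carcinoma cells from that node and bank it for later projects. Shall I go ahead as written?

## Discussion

The main issue is whether a red line that grows out could be anything other than carcinoma from that node. Besides marking tumour cells, tdTomato can be carried into host cells in debris or vesicles, and a tumour-free gating control would not reproduce that uptake. Most cells that acquire it are phagocytes, however, and the CD45 gate removes them. Any lymphatic endothelial cells or fibroblasts that slip through would hold borrowed protein, which fades with turnover and division, and they would lack heritable puromycin resistance. A month of selection should eliminate them.

Fusion between tumour and host cells could preserve both markers. Such hybrids should be rare, though, and the singlet and CD45 gates reduce the chance of collecting them. Nothing here suggests that they would overtake a carcinoma that grows well from small sorts.

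Both tdTomato and the resistance enzyme are also foreign proteins in an immunocompetent mouse, so they could provoke rejection or favour cells that silence them. Reliable nodal spread by this labelled line makes that a small threat to recovery. Silenced cells would be lost during sorting and selection, which narrows what is sampled without making the retained cells any less carcinoma. A month in culture will similarly select among clones, but the proposed record claims only identity and origin.

Origin could be confused if primary tumour were attached to a node, particularly one lying within the injected fat pad. Clean dissection addresses this, and a few stray cells would be unlikely to dominate a node with established spread.

None of these risks is large enough to justify changing the design. It is very likely that the red, resistant lines will be node-derived carcinoma cells, so the mice can be ordered and the work carried out as written.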